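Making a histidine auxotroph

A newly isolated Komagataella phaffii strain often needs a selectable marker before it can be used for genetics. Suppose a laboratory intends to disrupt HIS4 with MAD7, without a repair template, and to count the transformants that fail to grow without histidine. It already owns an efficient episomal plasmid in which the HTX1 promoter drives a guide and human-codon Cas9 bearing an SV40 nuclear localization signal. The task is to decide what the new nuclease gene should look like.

Copying the Cas9 layout usually gives very few auxotrophs, because SV40 supports human-codon MAD7 poorly in this yeast. Fuse the localization signal of the host's Set7 protein to the C terminus instead. Select the coding sequence and signal together, since synonymous human versions can differ severalfold in editing even with Set7. Reproduce a validated pair exactly, without vendor reoptimization, or compare several versions. Support for this rule comes from a narrow range of conditions, so first target GUT1, score 40–70 colonies for poor glycerol growth, and confirm several by sequencing.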